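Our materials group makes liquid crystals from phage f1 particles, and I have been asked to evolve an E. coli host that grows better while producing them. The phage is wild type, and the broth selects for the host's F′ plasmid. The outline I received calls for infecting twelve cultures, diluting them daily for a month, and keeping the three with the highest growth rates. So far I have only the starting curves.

Ranking by growth alone could hand me three cultures that make no particles. An unselected chronic phage can drop out of most passaged lines, probably because some daughters inherit no copies, and those lines may still grow very well. Selecting for F′ does not select for f1.

I want new infections happening throughout the month. For each 200 µl passage, I will mix 2 µl of the old culture with 196 µl broth and 2 µl of uninfected parent diluted 1:100. The parent must be a fresh overnight from frozen stock. If its density matches the old culture's, it contributes about one cell in a hundred, which leaves room for host evolution. Any uninfected comparison lines get it too.

That proportion comes from M13 and is not a known optimum. I will first try several proportions, including none, and adopt the lowest that keeps f1.

At five-passage intervals and before ranking, I will spot each filtrate on soft agar seeded with the parent. Negative cultures get PCR for leftover phage genes, and only confirmed producers enter the ranking.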